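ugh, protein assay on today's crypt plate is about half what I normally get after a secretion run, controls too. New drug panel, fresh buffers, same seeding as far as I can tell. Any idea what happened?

My bet is that cells lifted during the washes, and with controls down too, I'd suspect the fresh buffers before the drugs. Missing calcium or magnesium is the classic slip, followed by wrong pH or salt concentration. If magnesium was left out, say for NMDA drugs, try restoring 1.2 mM, since calcium alone may not keep crypts attached.

Look at any unlysed wells or saved supernatant pellets for lifted cells, and check the recipe, pH and osmolality. Then try old and new buffer on spare wells, with and without vehicle, and remake it if cells lift.

If the cells stayed put, rerun an old lysate with fresh standards in today's lysis buffer. A low reading implicates the protein assay. Otherwise, consider poor lysis, fewer viable crypts or omitted BSA, since carryover may have inflated your usual readings.

Keep the samples, and check total hormone content before normalising to these protein values.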